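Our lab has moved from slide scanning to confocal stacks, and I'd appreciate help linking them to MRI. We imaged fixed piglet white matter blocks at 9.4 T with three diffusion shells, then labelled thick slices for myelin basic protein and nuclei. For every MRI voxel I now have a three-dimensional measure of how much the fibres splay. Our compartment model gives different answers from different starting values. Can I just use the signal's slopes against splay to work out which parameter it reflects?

First extract myelin volume fraction from those stacks, along with nuclear density and nuclear-channel dispersion. Whatever the microscope, splayed white matter often holds less myelin. Splay alone cannot alter the direction-averaged signal, but the accompanying density drop nudges it down. Since both reduce anisotropy, that nudge can make your slopes read convincingly as axons giving way to extra-axonal water.

Put all four centred measurements and an intercept into the same regression, with each shell's spherical mean and l=2 anisotropy as outcomes. Scale the splay coefficients by its central 99.8% range, and resample voxels for their covariance.

Next, perturb your model at roughly 20,000 plausible settings, one parameter or fraction exchange at a time. Score how well each response near your baseline explains the adjusted change, allowing either sign, integrating over size, and including both simulation and resampling covariance.

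Support for this is thin, particularly with confocal data, so compare against the splay-only fit. Pure orientation dispersion should leave all three means flat. If nothing fits, call the effect unexplained, however high its probability.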